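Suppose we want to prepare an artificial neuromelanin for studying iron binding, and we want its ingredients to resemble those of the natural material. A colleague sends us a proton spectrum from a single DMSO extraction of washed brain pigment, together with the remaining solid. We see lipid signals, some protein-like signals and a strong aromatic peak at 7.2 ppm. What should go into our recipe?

Choose ingredients now, and you may end up imitating contamination. Only around 5% of this pigment dissolves, so loosely held traces look like major building blocks.

First, give that same solid two or three further extractions in fresh DMSO-d6, each with 48 hours of very slow stirring. Record matching water-suppressed spectra with thousands of scans. That aromatic peak should wash away. Then measure diffusion, doubting whatever outruns dolichol at 5.1 ppm. Let the surviving signals guide your lipid choices, but determine melanin content another way, because these spectra cannot supply it.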